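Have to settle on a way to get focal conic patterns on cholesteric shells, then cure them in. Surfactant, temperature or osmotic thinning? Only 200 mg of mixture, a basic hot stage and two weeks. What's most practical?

I'd use surfactant. It works at room temperature, lets you screen one batch many ways, and holds the pattern while you cure. It favours perpendicular alignment at the surface, which frustrates the helix and produces focal conic domains.

1. Spend about 10 mg on plain droplets to find the surfactant range and check that the mixture cures, with 1 to 2 wt% photoinitiator.
2. Make shells from about 50 mg, with your usual PVA solution inside and out. Load the mixture as a small plug in the tubing to avoid losing it to dead volume.
3. Split them into PVA solutions containing 0, 0.1, 0.3 and 1 wt% SDS. Keep them dark and inspect after ten minutes, an hour and overnight.
4. Take the lowest concentration that gives a steady pattern and cure in that same solution. Start at 365 nm and 10 to 20 mW/cm² for five minutes, photographing before and after, since lamp heating and shrinkage can alter the texture.

That should fit into the first week, leaving time and material for repeats. Check your pitch first, because domains are much easier to see when it is a micrometre or more.

Temperature is the fallback, useful for reversible tuning, but it needs steady control during exposure and an amphiphilic stabilizer. On a basic stage, try 1 wt% Pluronic F-127 inside and out, since 87 to 89% hydrolyzed PVA gives the pattern only very near clearing, and grades of 98% or more give little or none. Stay below clearing, as shells can burst on cooling back. I'd skip osmotic thinning, which is slower and risks bursting shells.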